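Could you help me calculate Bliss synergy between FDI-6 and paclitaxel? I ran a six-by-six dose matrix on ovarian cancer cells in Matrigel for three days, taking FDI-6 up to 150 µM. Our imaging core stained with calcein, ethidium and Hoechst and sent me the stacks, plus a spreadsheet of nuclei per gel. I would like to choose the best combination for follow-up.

Rebuild the counts before fitting anything. High-dose FDI-6 can leave roughly half the cells without visible nuclei, often without ethidium uptake, while fragments add false cells. These errors can create or conceal synergy.

Segment calcein bodies without nuclear seeds, add ethidium-positive cells, and check against manual counts. Score each body's nucleus as intact, fragmented or undetectable. Calculate S as ethidium-negative bodies relative to vehicle, then compare each combination with the Bliss expectation, S(A) × S(B). Map the undetectable and fragmented fractions alongside synergy, since remaining cells may be badly damaged.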